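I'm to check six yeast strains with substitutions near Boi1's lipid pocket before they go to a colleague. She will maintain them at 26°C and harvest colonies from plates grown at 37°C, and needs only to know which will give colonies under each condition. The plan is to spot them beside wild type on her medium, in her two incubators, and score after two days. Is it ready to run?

These are two widely spaced settings of a variable that can both injure a protein and bring it help. With such a variable, success at the ends can hide failure between them. Boi1 pocket mutants can fail at 35°C and still grow at 37°C, possibly because heat raises PI(4,5)P2, and some of these six may do just that.

To mislead anyone, though, the result would have to be extended to a temperature I hadn't tested. She will grow them at exactly the two I'm testing. A colony that owes its growth to extra lipid is still one she can harvest, and nothing on a 35°C plate could change her list.

I'll run it as written, and send her each strain's growth at 26°C and at 37°C.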